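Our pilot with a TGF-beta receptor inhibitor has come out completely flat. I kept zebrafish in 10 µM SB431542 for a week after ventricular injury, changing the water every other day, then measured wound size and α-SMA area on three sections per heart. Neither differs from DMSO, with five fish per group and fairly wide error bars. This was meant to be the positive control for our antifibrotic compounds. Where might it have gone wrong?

My best bet is that the readout was too early and noisy, and α-SMA may also be the wrong marker. At seven days, control wounds are still large, and three sections from five fish mostly reflect variation in injury and sectioning. I'd work through these in order.

1. Sampling may have hidden an effect. Measure every fifth or sixth section through the wound, blinded, normalising wound size to the ventricle and α-SMA to the wound. Exclude vessels and bulbus.
2. The endpoints may miss the effect. After resection, zebrafish fibroblasts activate with little or no α-SMA induction, so there may be little to suppress. Measure fibroblast numbers and their postnb and fn1a expression instead. TGF-beta blockade reduces matrix deposition but also impairs regeneration, so expect a persistent, collagen-poor wound. Add AFOG staining at 14 and 30 days.
3. Exposure may have been inadequate. Use fresh stock, check for precipitate and renew daily. Compare 10 and 20 µM in a few fish, with matched DMSO at 0.1% or less.

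The quickest way to separate these is to stain spare sections for phospho-Smad3. Reduced nuclear signal in treated wounds points to sampling or endpoints, while unchanged signal points to exposure.

For the repeat, allow roughly ten fish per group across several tanks, refining that from your pilot's variance. Use cryoinjury if you can, since it scars more than resection, but check that α-SMA overlaps a fibroblast marker before relying on it there. If 20 µM still leaves phospho-Smad3 unchanged, pilot another ALK5 inhibitor, such as SB505124, before testing your compounds.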